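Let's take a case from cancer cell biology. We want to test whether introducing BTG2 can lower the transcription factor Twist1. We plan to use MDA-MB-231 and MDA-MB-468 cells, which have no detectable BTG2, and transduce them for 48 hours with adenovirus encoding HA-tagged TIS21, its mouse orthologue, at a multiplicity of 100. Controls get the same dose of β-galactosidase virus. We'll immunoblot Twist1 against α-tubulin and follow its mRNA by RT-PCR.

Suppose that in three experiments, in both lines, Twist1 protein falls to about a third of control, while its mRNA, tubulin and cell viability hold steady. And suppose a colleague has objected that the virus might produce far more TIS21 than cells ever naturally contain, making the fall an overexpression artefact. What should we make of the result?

The natural reading is that introducing TIS21 lowers Twist1 protein. We see a roughly threefold fall, repeated three times in two lines, against cells given the same dose of control virus. Since the mRNA holds steady, the effect appears to arise after transcription, through reduced translation or faster degradation.

Our colleague may well be right about the amount, because adenovirus at a multiplicity of 100 can easily exceed natural expression. We should ask which conclusion that would threaten. It would matter if we claimed that ordinary amounts of BTG2 restrain Twist1 in normal breast tissue, or that losing BTG2 explains the Twist1 level in these tumours. But we asked whether introducing the protein can lower Twist1 in cells that lack it, and a large dose is a legitimate way to find out.

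High expression could still mislead us if it merely made the cells sick, so that a short-lived protein disappeared along the way. The β-galactosidase cells, however, also bear the infection and the burden of making a foreign protein, and they retain their Twist1. Steady viability, tubulin and Twist1 mRNA give us no sign of a general collapse either.

The result therefore stands. We can conclude that expressing TIS21, the mouse form of BTG2, reduces Twist1 protein to about a third of control in both lines without reducing its mRNA, and we can move on to asking whether synthesis or turnover has changed.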